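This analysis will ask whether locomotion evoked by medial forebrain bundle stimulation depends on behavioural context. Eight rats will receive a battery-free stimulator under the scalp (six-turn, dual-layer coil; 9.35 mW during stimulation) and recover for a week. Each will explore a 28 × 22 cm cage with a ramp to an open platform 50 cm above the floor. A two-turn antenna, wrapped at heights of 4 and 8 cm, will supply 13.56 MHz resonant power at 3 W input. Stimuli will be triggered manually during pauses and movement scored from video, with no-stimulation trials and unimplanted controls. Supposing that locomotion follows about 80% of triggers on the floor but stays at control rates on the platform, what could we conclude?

Let's follow the rat and ask what its brain receives at each trigger. On the floor, its head sits near the antenna loops at 4 and 8 cm, and the implant draws power from their magnetic field. Tilting or rearing can weaken the coupling and may explain some missed trials, but an 80% response tells us that delivery there is usually adequate.

Now the rat climbs the ramp. On the platform, its head is roughly 45 to 50 cm above the antenna, and it has brought no battery along. We can approximate the 28 × 22 cm loop as a circle of radius 14 cm. The field on its axis scales as the radius cubed divided by the cube of the distance to the wire, which at that height gives roughly 2 to 3% of the central value. Available power goes approximately as the square of the field, so we are left with less than a thousandth of what is available on the floor.

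Could there be enough margin? Even if the floor supplied ten times the required 9.35 mW, we would have under 0.1 mW on the platform. Resonance is already helping on the floor, so it cannot make up that loss, and a small smoothing capacitor would not sustain stimulation through a climb and a pause. We press the trigger, and the rat almost certainly experiences nothing. It then moves at control rates, exactly as supposed. An exposed height might really suppress locomotion, but neither unimplanted rats nor no-stimulation trials can separate that from an unpowered implant.

So we could conclude that stimulation evokes locomotion on the floor, but nothing about context dependence, because the likeliest explanation of the platform result is loss of power. We should add a tuned antenna around the platform and verify matching pulse output at head height in both places, using a dummy load and ideally an indicator of delivered current on the implant. Only a difference that survives matched delivery would support an effect of context.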